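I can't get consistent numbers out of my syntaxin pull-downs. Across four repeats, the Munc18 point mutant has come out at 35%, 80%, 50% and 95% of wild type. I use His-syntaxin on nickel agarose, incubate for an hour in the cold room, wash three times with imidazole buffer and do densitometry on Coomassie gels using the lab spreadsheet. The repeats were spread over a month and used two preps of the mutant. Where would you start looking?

I'd start with the washes. Wild-type Munc18 binds syntaxin very tightly, but a weakened mutant can fall off during washing, so small timing differences affect it far more. First, though, label your four results by prep and sample age, since that could settle it for free.

1. If the scatter doesn't follow prep or age, suspect wash losses. Process wild type and mutant together with cold buffer, fixed volumes and a timer, and keep imidazole constant at about 20 mM.

2. If 35% and 50% came from one prep, or values fell with age, suspect the amount of active mutant. Spin both proteins hard, remeasure their concentrations and check for aggregation by sizing. Freeze single-use aliquots of the monomer peak.

3. The densitometry may be adding noise. Remeasure the original images with one background method and compare Munc18 with wild type on the same gel at equal syntaxin input. Calculate one by hand to check the spreadsheet, and use a dilution series to confirm the bands are in the linear range. Divide by recovered syntaxin only if it matches a syntaxin-only control apart from scatter, since binding may help retain bait and dividing would then flatter the mutant.

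4. The mutant may be sticking to the resin, inflating the high values. Include beads without syntaxin for each protein, subtract that signal, and elute with imidazole, since boiling also releases aggregated protein.

To separate these in one day, split a single batch of syntaxin beads between buffer alone, wild type and both mutant preps. Give each either three quick washes or the same washes with an extra ten minutes in the second, all in duplicate, and run the inputs too. Greater mutant loss after the soak implicates washing, a gap between preps implicates the protein, and poor duplicates point to handling or measurement. Dispense beads with a cut tip, remixing each time.

If washing is the cause, measure Munc18 depletion from the supernatant across a range of bait amounts, or use ITC or biolayer interferometry. I wouldn't quote the current average, since one saturating concentration can hide a large affinity loss.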